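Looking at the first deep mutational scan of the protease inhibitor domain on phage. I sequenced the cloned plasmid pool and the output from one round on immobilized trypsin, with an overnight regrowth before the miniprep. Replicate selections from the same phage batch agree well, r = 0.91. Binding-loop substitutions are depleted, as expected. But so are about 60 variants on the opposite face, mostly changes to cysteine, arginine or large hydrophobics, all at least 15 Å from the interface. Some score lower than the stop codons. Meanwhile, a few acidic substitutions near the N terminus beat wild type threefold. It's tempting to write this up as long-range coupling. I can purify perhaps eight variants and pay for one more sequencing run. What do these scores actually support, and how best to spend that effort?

These scores don't yet support long-range coupling. Comparing plasmid with regrown output lumps binding together with export, folding, phage assembly and growth, and replicates from one phage batch share those biases.

My best bet is display level. Extra cysteines scramble disulfides, hydrophobics promote aggregation, and arginines near the signal peptide hinder export, whereas acidic residues there often help it. Scoring below the stops suggests an additional production or growth cost, since lost binding alone should bottom out at background. New arginines could also create trypsin cleavage sites. First, filter out low input counts and recalculate the floor without TAG, which is read through in supE hosts.

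Spend the sequencing run on barcoded samples from two independent phage preparations. Include the plasmid pool, input phage, an anti-tag selection, a no-trypsin control, and the trypsin eluate before and after regrowth, aiming for at least 100 reads and recovered phage per variant where yields allow. Input over plasmid measures production, tag over input measures display, and the two eluate samples reveal growth bias. Trypsin over tag is your best binding score, although misfolded domains can still carry a tag. If you have no tag, use an antibody against the domain, allowing for mutations in its epitope.

Choose the proteins after sequencing. I'd make wild type, one binding-loop control, two acidic winners and four distal variants that remain depleted after correction, skipping cysteines. Check them by size exclusion, nonreducing gel and thermal melt, and look for cleavage after incubation with trypsin. Then titrate the active inhibitor concentration and measure Ki, using a tight-binding fit if it approaches the enzyme concentration.

A folded, monomeric, intact distal variant with a reproducible severalfold Ki shift would be evidence of a long-range effect. For charge changes, repeat at high salt to check for simple electrostatics. If Ki matches wild type, write up the corrected binding map and report the distal effects as constraints on folding and display.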